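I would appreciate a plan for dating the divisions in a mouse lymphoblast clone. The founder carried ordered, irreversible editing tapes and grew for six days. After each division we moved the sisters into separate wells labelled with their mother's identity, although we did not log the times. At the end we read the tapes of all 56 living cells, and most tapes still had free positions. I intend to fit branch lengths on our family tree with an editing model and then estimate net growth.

Fix the topology to the pedigree on your well labels and estimate its branch lengths, just as you propose.

Dating a fixed tree becomes risky when the tree was clustered from the edits themselves. Wrongly placed cells are then thought to force nearly unedited ancestors, crowding divisions near the start and exaggerating growth. You physically separated every pair of sisters, so your relationships are known independently of the tapes. A search over topologies would add nothing.

1. Write the pedigree as a rooted tree with the 56 living cells as tips, pruning branches that died out. Match each tip to its reads, and assign starting branch lengths that fit within six days.
2. Load it into BEAST 2 with SciPhy. Allow a separate editing rate for each tape and unequal probabilities for the insertions.
3. Turn off the moves that change topology, while keeping those that change node times.
4. Choose a birth-death-sampling prior and fix the origin at six days. Set the sampling fraction to 1. A counted fraction can mislead when cells are captured or filtered unevenly, but every survivor is in your data.
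5. Run at least two chains, discard the burn-in, and confirm that they mix well and agree.
6. Report the division dates and net growth, r = birth rate − death rate, with 95% intervals. Expect fairly broad intervals, because the clone is small and some branches will carry few edits.
7. Finish with the ordinary plausibility checks. Compare exp(6r) with 56, allowing for the large role of chance in a small clone, and compare ln(2)/r with the line's known doubling time. If either is far off, examine your priors and whether editing stayed steady. Also consider whether repeated handling slowed the cells, since your estimate describes growth under these isolated conditions.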